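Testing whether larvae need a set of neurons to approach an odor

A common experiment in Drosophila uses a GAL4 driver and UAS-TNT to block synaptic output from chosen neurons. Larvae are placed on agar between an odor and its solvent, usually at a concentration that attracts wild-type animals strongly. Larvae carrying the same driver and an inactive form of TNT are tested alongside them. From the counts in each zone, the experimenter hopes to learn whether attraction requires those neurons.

This comparison can mislead, because the active TNT strain may weaken attraction without any driver, even after backcrossing and at a dose that saturates the wild-type response. Inactive TNT cannot reveal this. The evidence comes from one odorant and assay, so measure the effect in your own stocks.

Cross each TNT line both to the driver and to the background strain. Pilot the three control genotypes at several concentrations, and fix the lowest at which all are strongly and similarly attracted. Only then run all four genotypes together, with about 20 plates of 50 larvae each. Score each plate as (O − S)/(O + S), where O and S are the odor and solvent counts.

Fit a two-way ANOVA on driver presence and TNT form. In post-hoc tests, silenced larvae must fall below both driver with inactive TNT and active TNT alone. The specific effect is the active-minus-inactive difference with the driver, less that difference without it. Report it with a confidence interval, and limit the conclusion to the concentration tested.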